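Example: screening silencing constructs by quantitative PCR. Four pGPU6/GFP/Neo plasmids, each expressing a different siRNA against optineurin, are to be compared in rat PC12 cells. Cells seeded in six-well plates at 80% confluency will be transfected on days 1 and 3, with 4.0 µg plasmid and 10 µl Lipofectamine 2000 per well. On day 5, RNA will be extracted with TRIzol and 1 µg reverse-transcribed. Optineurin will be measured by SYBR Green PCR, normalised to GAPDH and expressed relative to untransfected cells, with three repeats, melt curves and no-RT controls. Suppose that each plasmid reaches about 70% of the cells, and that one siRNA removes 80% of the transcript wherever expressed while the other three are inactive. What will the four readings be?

Our PCR measures optineurin relative to GAPDH across the whole well, including cells that received no plasmid. With the active construct, 30% of cells retain all their transcript and 70% retain a fifth. That gives 0.30 + 0.70 × 0.20 = 0.44.

What would we see with no silencing at all? Our calibrator never meets lipid or DNA, so any transfection response remains in the ratio. Optineurin can be induced by interferon and NF-κB signalling, which makes that worth considering. However, hiding this knockdown would take more than a twofold rise, and nothing given suggests so strong a response in PC12 cells two days after the last dose. A smaller shift would affect all four plasmids similarly and preserve the ranking.

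Could leftover plasmid supply signal? It carries only a short hairpin sequence, so it provides no optineurin amplicon, and our no-RT controls cover genomic DNA.

We therefore expect about 0.44 for the active plasmid, a delay of roughly 1.2 cycles, and about 1.0 for each of the other three. The screen should identify the right construct, showing 56% knockdown across the well. If the inactive three drift together from 1.0, we should use a scrambled-hairpin plasmid as the calibrator.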